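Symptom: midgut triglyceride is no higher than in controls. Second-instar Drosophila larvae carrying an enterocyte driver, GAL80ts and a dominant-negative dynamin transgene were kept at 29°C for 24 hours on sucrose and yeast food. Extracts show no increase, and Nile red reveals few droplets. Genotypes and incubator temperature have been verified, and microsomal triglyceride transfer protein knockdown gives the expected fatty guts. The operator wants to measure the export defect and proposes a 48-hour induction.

**Likely cause:** The harvest came too late. Dynamin inhibition produces a wave of droplets that starts within 3 hours, is pronounced at 6 and has largely receded by 24. Declining uptake might explain this, but has not been demonstrated. The knockdown control stays fatty because its retention is sustained, so it cannot validate your timing.

**Remedy:** Shorten induction to around 6 hours. Take larvae reared almost to stage at 18°C, place them on preheated food and space the starts so that all are dissected after the same interval. Size the internal standard using spare guts, and normalise triglyceride to polar lipid.

**Confirmation:** Only qualitative imaging supports this window, so locate yours by staining at 0, 3, 6, 9, 12 and 24 hours against shifted driver-only larvae. Use the earliest point resembling lipophorin deficiency. If you have antibodies, look for lipid transfer particle accumulating at enterocyte boundaries with lipophorin distribution unchanged. Do not declare the transgene inactive until you have seen the early samples.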